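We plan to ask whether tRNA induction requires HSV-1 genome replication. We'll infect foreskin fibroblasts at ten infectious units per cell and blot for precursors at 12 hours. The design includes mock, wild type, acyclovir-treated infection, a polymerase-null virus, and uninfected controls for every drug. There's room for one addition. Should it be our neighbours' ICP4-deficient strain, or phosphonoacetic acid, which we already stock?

Most people would worry about drugs disturbing host transcription, but your uninfected controls cover that. My concern is that all your interventions converge on one enzyme. When tests have a weakness in common, they can agree just as neatly when wrong as when right.

Exercise physiologists meet this when they measure muscle oxygen with light at two detector distances. The readings match, yet both probably understate the fall during exercise because both sample the overlying fat.

Your common weakness is that blocking the polymerase also lowers total viral RNA. Expect roughly twentyfold less with the null virus. Phosphonoacetic acid would give you a third loss of induction, and you would conclude that replication is required. Yet in fibroblasts at this time point, ICP4-deficient virus induces tRNA without replicating. It overproduces immediate-early transcripts, and its greater RNA output may explain the difference, although that evidence is only correlational.

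Take the ICP4-deficient strain. Confirm by qPCR that its genomes don't amplify, and check induction with a second assay. For every condition, including acyclovir, add spike-ins to equal amounts of total RNA before ribosomal depletion, sequence, and divide viral reads by spike-in reads. If the mutant induces precursors in your hands, report that replication isn't strictly required, with the viral RNA levels alongside.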